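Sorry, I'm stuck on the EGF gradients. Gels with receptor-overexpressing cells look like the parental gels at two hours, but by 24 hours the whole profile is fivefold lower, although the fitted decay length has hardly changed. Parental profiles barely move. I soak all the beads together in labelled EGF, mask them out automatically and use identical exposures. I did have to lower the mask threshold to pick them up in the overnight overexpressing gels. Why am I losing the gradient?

Your overexpressing cells are probably exhausting the beads by taking up and degrading EGF. Needing a lower mask threshold suggests the source has dimmed, which would lower the profile without much changing its shape.

1. Compare unsaturated, background-subtracted intensities just inside the bead edge at 2 and 24 hours. A drop only with overexpressing cells supports depletion, though it may not explain the whole loss.
2. Reanalyse with fixed-radius masks from brightfield, since changing the threshold can shift the profile's origin.
3. Put a fresh bead into an overnight gel. If it immediately looks dim, suspect imaging conditions or acidic medium, especially with fluorescein.

If the beads have depleted, compare the cell lines at earlier times when bead signals still match. Dividing by final bead intensity isn't a reliable correction, because the gradient also reflects earlier release.

To confirm receptor involvement, block binding with cetuximab if the EGFR is human. For a steadier gradient, use higher-capacity beads or fewer cells. Stronger uptake should also shorten the decay length, so check your background subtraction and fit.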